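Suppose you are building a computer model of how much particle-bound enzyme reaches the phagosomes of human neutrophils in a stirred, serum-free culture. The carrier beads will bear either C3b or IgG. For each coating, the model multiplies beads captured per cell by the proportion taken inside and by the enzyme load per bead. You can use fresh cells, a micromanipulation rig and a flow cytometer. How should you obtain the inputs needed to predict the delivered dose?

**1. If both coatings give similar engulfment speeds on the rig, can they share one value for the proportion taken inside?**

No. Human neutrophils without serum engulf pipette-delivered C3b and IgG beads with similar speed and cortical tension, yet in suspension they leave a larger share of bound C3b beads outside. Forced contact might explain the likeness by pipette, but so might coating dose or other conditions, and the two readouts may simply be answering different questions. Borrowing the IgG value risks overpredicting the dose delivered by C3b. Measure each carrier in suspension.

**2. What experiment supplies the proportion?**

Label the carriers with an Atto647 oligonucleotide, and match opsonin densities so that the coatings can be compared fairly. For each donor, shake ten beads per cell at 37°C for 25 minutes. Move the tubes to ice and halve each sample. Treat one half with complementary quencher oligonucleotide at 1 µM final and the other with buffer. Wait ten minutes on ice, fix, and acquire by flow cytometry. Include bead-free cells for background, and verify that quenched free beads lose their signal. The quencher darkens external beads, so the fluorescence that remains comes from internal ones. Confocal microscopy can confirm their positions.

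**3. Which numbers go into the model?**

Call the quenched mean cell fluorescence Q, the buffer mean U and the background B. The proportion inside at 25 minutes is F = (Q − B)/(U − B). Captured beads per cell are estimated by N = (U − B)/b, where b is the signal of one unquenched bead. Percent-positive values cannot replace these means, since one internal bead keeps a cell positive regardless of how much cargo is stranded on its surface. Calculate F and N for each coating within each donor, and enter the delivered dose as N × F × enzyme per bead.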